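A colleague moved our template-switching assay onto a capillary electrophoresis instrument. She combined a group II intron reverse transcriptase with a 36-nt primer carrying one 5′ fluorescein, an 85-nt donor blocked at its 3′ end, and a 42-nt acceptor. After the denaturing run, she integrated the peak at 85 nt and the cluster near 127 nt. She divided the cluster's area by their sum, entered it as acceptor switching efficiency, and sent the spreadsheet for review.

The capillary sizes molecules precisely, but it cannot tell which template they came from. A jump into the middle of another donor can land within the 127-nt cluster. Blocking the donor does not rule out that jump or entry at its end. Unannealed primer may also initiate at a donor terminus and give roughly 121 nt with no switch at all.

She should separate the same reaction on a preparative denaturing gel, recover fractions matching all the longer peak clusters, and sequence them using amplification that works without acceptor sequence. For each cluster, multiply its area by the proportion of all reads showing a properly primed, full donor copy continuing into acceptor. Add these values to get the numerator. For the denominator, multiply each area by the proportion beginning with a properly primed, full donor copy, sum, and add the unswitched peak with its non-templated shoulder. Multiply the ratio by 100.

The calculation is unvalidated and sensitive to amplification bias, so she should also inspect a no-acceptor trace near 127 and 170 nt. Until she has reads, the spreadsheet should give the total longer-product fraction, labeled as an upper bound.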